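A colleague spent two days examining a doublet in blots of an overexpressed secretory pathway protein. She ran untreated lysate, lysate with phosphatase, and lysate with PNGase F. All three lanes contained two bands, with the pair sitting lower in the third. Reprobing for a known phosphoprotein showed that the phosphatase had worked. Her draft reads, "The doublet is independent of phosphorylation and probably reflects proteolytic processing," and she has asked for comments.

The conclusion needs a fourth lane containing protein treated with both enzymes. Phosphatase can leave an N-glycoprotein's doublet apparently untouched and yet merge it once the glycans are gone. The evidence for this is slim and the mechanism unsettled, with masked mobility and poor access to the phosphate both plausible. Reprobing another protein tests neither.

She should repeat the set from a single lysate containing protease inhibitors but no phosphatase inhibitors. Every aliquot should be denatured, given nonionic detergent, and taken through the same incubations. The new one receives PNGase F and then phosphatase with its cofactors.

What matters is whether the gap seen with PNGase F alone disappears in that lane. If so, phosphorylation is likely, provided that the overall signal is conserved and inactivated phosphatase fails to reproduce the effect. If the gap survives complete digestion, processing becomes a stronger candidate, though it still needs direct evidence.

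For now, the draft should read, "Phosphatase did not alter the mobility of the glycosylated protein, and the contribution of phosphorylation remains undetermined."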